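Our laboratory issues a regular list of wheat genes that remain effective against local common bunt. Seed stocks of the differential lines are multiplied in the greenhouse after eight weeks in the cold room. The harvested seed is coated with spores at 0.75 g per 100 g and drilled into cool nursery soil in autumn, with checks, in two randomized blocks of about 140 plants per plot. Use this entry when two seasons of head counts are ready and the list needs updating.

Apply the standard 10% cutoff directly to these counts. It can condemn useful genes when the inoculated plants themselves undergo long artificial chilling and then mature indoors. Here only the uninoculated mother plants receive that treatment, and the tested generation lives outside.

1. Verify that the susceptible check reached about 50% or more and the resistant check stayed low. Weak infection makes passes untrustworthy.
2. Count every head with a bunted spikelet as diseased, because partial bunting still shows that the fungus reached the head.
3. Work out 100 × diseased heads / total heads for each line in each season, so that an average cannot hide disagreement between years.
4. List a gene as overcome if both seasons exceed 10%, and as effective if neither does. These are field results, which is what the threshold is meant for.
5. Resow marginal or inconsistent lines in the nursery, since infection varies from year to year.
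6. State the spore source on the list, because other bunt populations may overcome different genes.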